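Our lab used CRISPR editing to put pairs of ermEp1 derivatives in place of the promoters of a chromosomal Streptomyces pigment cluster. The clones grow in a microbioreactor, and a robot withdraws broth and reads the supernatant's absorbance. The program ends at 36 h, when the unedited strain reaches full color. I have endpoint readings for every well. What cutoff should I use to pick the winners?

Any cutoff at 36 h could discard your best producers. Even strong, nominally constitutive promoters can shift production onset from roughly 12 h to 24 h and extend accumulation by days. Support for that pattern is limited, so test it in your wells. Rescreen near 90 h, then follow the leaders and parent in triplicate every 12 h, with extra readings between 12 and 30 h. Run for at least 96 h, until color stops rising, and rank by individual maxima. Use reporters to measure timing, strength and operon balance separately, since endpoint color mixes all three.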